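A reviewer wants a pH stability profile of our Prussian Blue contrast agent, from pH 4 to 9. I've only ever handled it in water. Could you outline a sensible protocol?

I'd run triplicates at pH 4, 5, 6, 7.4, 8 and 9 at 37 °C. Use 20 mM acetate for 4 and 5, MES for 6, HEPES for 7.4 and 8, and borate for 9, each with 150 mM NaCl. Avoid citrate, which binds iron.

Dilute into prewarmed buffer to an absorbance near 0.8 and record spectra against matching blanks within a minute and at 1, 4, 24 and 48 hours. Plot absorbance at a fixed wavelength near 700 nm relative to each sample's first reading. Neutral or basic pH reversibly shifts and lowers the band within seconds, which a water reference would count as degradation, so use water only as a separate control. Check DLS and pH at the start and end.

Expect stability in acid and, depending on the coating, fading from pH 7.4 upward, where hydroxide attacks the lattice, so add 15 and 30 minute readings there. A photograph of the vials makes a persuasive supplementary figure.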